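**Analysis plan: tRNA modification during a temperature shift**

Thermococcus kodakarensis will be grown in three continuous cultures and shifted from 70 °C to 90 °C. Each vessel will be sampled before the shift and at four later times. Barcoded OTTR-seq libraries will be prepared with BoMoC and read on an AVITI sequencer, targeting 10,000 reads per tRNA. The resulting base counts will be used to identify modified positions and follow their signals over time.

**Site selection.** A position will enter the primary analysis if, at any time point, it has adjusted p < 0.05 and misincorporation exceeding 10% for reference G/C or 5% for A/U. Other significant positions will be tracked separately with moderate confidence.

**Rationale.** G/C background in these libraries commonly passes 5%. Under a single 5% threshold, unmodified positions drifting across that line would resemble temperature responses. Neither replicate vessels nor base-specific testing removes these sites, because their errors are reproducible and become significant at high depth.

**Computation.** Precursor reads will be excluded. Within each library, the background t will be the third quartile of rates for each reference base. With k mismatches among n reads, p will equal BetaCDF(t; k + 1, n − k + 1), followed by Benjamini–Hochberg correction. Shadow patterns recognized from characterized tRNAs will be removed, though never for adjacency alone.

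**Calibration.** The thresholds are empirical and will be checked on this instrument using log-scale rate plots for each base. Any threshold exceeded by much of the background will be raised. Uncalled positions will not be presumed unmodified.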